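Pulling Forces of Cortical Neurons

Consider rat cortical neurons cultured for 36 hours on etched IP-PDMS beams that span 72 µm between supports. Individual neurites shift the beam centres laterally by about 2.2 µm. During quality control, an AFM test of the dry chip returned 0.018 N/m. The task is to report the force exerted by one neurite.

Determine the lateral midspan stiffness k by AFM with the chip submerged, verify proportionality up to 2.2 µm, and apply F = kδ. Submersion itself can reduce stiffness roughly sixfold, after which incubator temperature and two days in medium make little difference. The dry figure's 40 nN thus becomes a tentative 7 nN, pending measurement, since the factor may not transfer between designs.

Theory offers no shortcut. Wet beams may be three to eight times stiffer than calculations omitting prestress indicate, so never overwrite or rescale the calibration with them.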